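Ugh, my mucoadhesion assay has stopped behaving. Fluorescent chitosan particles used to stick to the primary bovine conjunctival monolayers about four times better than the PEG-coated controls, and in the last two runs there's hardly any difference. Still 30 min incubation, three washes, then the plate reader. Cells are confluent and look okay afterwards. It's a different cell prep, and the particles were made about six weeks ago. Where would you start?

I'd start with the particles. Six weeks in suspension is long enough for chitosan particles to aggregate, lose charge or shed dye. First look at your raw readings, though: a fall in chitosan signal suggests lost adhesion, while a rise in PEG signal suggests deteriorated controls, free dye or poor washing.

1. The particles may have aged. Compare size and zeta potential for both types with their original values, in the same buffer. Chitosan is typically around +20 to +40 mV in dilute, mildly acidic solution. Spin down or spin-filter an aliquot to check for free dye. If anything has shifted, remake both.

2. The new cells may carry less mucin. Confluence doesn't guarantee a mature surface, and the prep may contain more fibroblasts. Stain with fluorescent wheat germ agglutinin as a rough glycocalyx check, plus cytokeratin and vimentin. Give epithelial cultures another three to seven days in medium with serum and about 1 mM calcium, or replace the prep if it is fibroblastic.

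3. The buffer pH may have drifted. Chitosan loses much of its charge above about pH 6.5, and bicarbonate medium turns alkaline on the bench. Measure pH at the end of incubation, and use fresh, serum-free buffer at the pH that worked before.

The quickest way to separate these is one plate comparing old and fresh particles on the new cells and on mucin-coated wells, adding the earlier cell prep if you have any frozen. Coat with bovine submaxillary mucin at about 0.1 mg/mL overnight at 4°C. Include cells alone, particles on bare plastic and an input standard for each batch, so you can compare percentage retained.

If fresh particles restore the difference, it was storage. If they bind mucin but not cells, work on the cultures. If they bind neither, repeat at pH 6.5. Look under the microscope before reading, because settled clumps can pass for adhesion. Should the monolayers remain unreliable, punches of fresh bovine conjunctiva make a good fallback.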